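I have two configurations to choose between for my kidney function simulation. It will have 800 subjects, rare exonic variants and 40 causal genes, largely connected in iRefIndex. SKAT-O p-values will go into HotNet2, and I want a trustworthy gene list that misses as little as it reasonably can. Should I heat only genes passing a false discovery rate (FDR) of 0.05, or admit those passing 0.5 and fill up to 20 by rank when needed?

Many causal genes sit near the top of an underpowered ranking without being significant. HotNet2 acts much like a filter on the list I hand it, so I can't count on it to bring back genes I leave cold. The first configuration would therefore pull my sensitivity toward that of single-gene testing, and with under 20 genes it wouldn't run at all.

The second is the one I need. I shouldn't stretch it to a top 50 or 100, though, since false genes would then outnumber true ones in the output. With the shorter list and 800 subjects, about nine in ten reported genes could be causal. That is optimistic, as it takes the answer key to pick the best edge threshold. With 40 causal genes, my gain over simply reading off SKAT-O's top-ranked genes will be in precision, with no improvement in sensitivity.

I'll select at FDR < 0.5, fall back on the 20 smallest p-values if fewer pass, and enter −log p for those genes and zero for the remainder.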